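When membership depends on a trait that some true members lack, the same kind of member goes missing every time.

Thetis cells, found in mouse lymph nodes, are conventionally identified by the protein RORγt. One subset expresses it so faintly that many members fail the test in young animals, although a combination of surface markers reveals them.

Likewise, biochemists often assign an antibody's signal only to phosphorylation sites that fully match its advertised motif. Partial matches can also contribute, as mutating them shows. In each case, the solution is to admit doubtful candidates and judge them on different evidence.

**Worked case**

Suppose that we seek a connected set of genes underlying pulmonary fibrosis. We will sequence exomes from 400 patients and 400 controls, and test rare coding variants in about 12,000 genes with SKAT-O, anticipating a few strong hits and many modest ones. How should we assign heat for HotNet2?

We must draw a boundary before the second kind of evidence is used, and one drawn around obvious positives will exclude quiet ones. Modestly ranked causal genes correspond to the faint cells and partial motifs, and connectivity to the additional markers. Requiring FDR below 0.05 would leave those genes cold, shrinking the module or preventing the run.

The analogies cannot say how many to admit. HotNet2 filters its input imperfectly, so lists of 50 or 100 can yield more false genes than true ones, and local FDR inflections give no stable boundary. The working rule, based on simulation, is to retain network genes with q < 0.5. Expect fewer than 20, and in that event retain the 20 smallest p-values irrespective of significance. Heat these at −log p and leave all others at zero.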